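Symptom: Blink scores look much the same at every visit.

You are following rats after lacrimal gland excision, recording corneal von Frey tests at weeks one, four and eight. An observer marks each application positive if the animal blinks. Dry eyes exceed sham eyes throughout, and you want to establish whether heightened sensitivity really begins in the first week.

A positive mark can come from a blink under the filament or from one just after it lifts. In week one, frequent release blinks can conceal a weakened pressure response. Later, when nerves have regrown, pressure responses themselves can exceed sham. Similar totals may thus hide a change of direction.

Reopen the recordings and locate contact and removal for each application. Assign each blink by its onset, either during contact or immediately after removal. Try half a second for the latter window, refining this untested value on blinded clips and comparing it with equally long periods without a touch.

At every visit, plot the percentage of valid applications with a contact blink as sensitivity. Also plot the percentage with a release blink alone, and the sum of both percentages. Date the onset of hypersensitivity from the first curve. Wherever it lies below sham while the sum lies above, describe fewer pressure responses and more release blinking, without assigning a cause.

This time course is not well established, so let your three curves show whether it applies.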